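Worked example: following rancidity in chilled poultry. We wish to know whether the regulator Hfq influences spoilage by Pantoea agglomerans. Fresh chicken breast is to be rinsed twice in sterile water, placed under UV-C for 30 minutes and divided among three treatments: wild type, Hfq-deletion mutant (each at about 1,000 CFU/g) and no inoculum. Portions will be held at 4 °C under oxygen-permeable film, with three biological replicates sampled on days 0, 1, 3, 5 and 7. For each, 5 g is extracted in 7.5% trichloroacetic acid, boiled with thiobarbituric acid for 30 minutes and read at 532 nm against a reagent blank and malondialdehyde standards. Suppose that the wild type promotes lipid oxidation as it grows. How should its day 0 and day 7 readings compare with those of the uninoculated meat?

The thiobarbituric acid test grew up around rancid fats, dairy products, oily fish and red meat. It relies on the material having enough polyunsaturated lipid to yield malondialdehyde, on that aldehyde remaining extractable, and on little else absorbing at 532 nm.

Chicken breast is lean and low in haem iron, so the first question is whether it can give enough signal. Much of the malondialdehyde in meat, however, comes from polyunsaturated membrane phospholipids, which breast muscle has. Readings should be low, roughly tenths of a milligram per kilogram, but measurable. Acid precipitation removes most protein, and this pale, low-sugar meat contributes little interfering colour to a clear extract.

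A second concern is that UV-C starts oxidation and leaves some native bacteria alive, while the permeable film lets both processes continue. The uninoculated meat will therefore not stay at zero. All portions receive the same pretreatment, though, and concealing an added effect would require the background to dominate or approach a plateau. Surface irradiation followed by a week at 4 °C is unlikely to exhaust the oxidisable lipid.

Finally, malondialdehyde can bind protein or be consumed by bacteria, so the assay measures net accumulation. To reverse the comparison, the inoculum would have to increase removal more than production. That is more plausible in advanced spoilage than during a week of chilled growth from 1,000 CFU/g, and the day 3 and day 5 samples would help reveal a peak followed by a fall.

On day 0, wild-type and uninoculated meat should give essentially the same low reading, since the inoculum is tiny and has had no time to act. By day 7, both will probably have risen, with the wild-type reading higher under the stated supposition. The gap, which may be modest, reflects the additional oxidation associated with inoculation.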